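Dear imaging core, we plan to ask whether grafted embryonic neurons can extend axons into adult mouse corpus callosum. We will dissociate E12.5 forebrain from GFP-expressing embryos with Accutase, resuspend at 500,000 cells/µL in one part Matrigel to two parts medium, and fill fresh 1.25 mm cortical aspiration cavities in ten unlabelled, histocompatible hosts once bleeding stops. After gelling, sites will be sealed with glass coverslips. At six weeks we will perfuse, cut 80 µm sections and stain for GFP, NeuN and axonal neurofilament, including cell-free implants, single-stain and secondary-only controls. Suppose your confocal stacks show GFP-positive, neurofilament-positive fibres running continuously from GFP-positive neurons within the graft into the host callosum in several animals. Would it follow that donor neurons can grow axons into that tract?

I start by asking what else could produce a green, neurofilament-positive fibre in the host callosum. Aspiration injury leaves autofluorescent macrophages and blood products, and Matrigel can trap antibodies. Neither readily mimics a long fibre joined to a neuronal cell body, and the cell-free implants, secondary-only sections and single stains cover background and bleed-through.

A donor glial process lying along a host axon is a more serious alternative, since embryonic forebrain also yields astrocytes and oligodendrocytes. That could explain isolated patches of overlapping signal. It would not explain a double-labelled fibre followed through confocal stacks back to a GFP-positive, NeuN-positive cell body. Sectioning at 80 µm will cut many axons, but that mainly loses true connections, and your premise is that continuous ones are seen.

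Could those neurons be host cells that acquired GFP through fusion or material transfer? Such events can occur, but here the cell bodies lie within a graft filling a cavity from which host tissue was removed. Mature cortical neurons are very unlikely to migrate into that space, and rare fusion is a poor explanation for the same finding in several animals. Host axons growing into the implant would be unlabelled. Dissociation also strips donor cells of long processes, so the fibres must have grown after grafting.

I also consider whether the cavity reaches the white matter, given that mouse cortex is roughly a millimetre thick. It might place donor cells directly against the callosum and make entry easier. Even so, fibres passing out of the graft into host tract have grown there. You are not claiming that they crossed intact cortex, reached a target, formed synapses or would grow without Matrigel.

Yes, I think it would follow that donor neurons can extend axons into the adult corpus callosum under these grafting conditions, and I would go ahead as planned. Given the continuity you describe in several animals, I am quite confident that the risk of mistaking their origin or identity is small.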